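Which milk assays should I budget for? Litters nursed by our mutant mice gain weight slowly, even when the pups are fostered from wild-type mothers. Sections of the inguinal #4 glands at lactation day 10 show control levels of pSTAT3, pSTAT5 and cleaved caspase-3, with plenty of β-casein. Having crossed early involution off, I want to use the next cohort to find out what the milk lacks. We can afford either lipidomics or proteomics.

Hold off on both, because involution is still possible. Gland pairs can regress independently, so thoracic #3 may be involuting while #4 has normal markers. How often this happens is unknown, so check your own dams. Collect #3 and #4 separately from each, and compare genotypes within each position for alveolar abundance, nuclei per area and your four markers. Alveolar loss with raised pSTAT3, raised cleaved caspase-3 and reduced pSTAT5 indicates involution, and the pups may simply get too little milk. If both positions are normal, composition assays become a better investment.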